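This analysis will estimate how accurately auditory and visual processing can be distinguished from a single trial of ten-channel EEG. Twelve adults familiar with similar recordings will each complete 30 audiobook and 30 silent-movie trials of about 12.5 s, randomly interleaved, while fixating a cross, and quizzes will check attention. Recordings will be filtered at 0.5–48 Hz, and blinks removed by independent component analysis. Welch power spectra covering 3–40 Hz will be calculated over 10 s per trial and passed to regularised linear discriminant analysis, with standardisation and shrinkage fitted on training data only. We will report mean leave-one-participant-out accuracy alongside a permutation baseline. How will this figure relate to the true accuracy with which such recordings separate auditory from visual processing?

The mean accuracy will be read as a fair estimate of how well this method separates listening from watching in a new participant. Each test participant is excluded from all classifier fitting, the classes are balanced, and random interleaving prevents fatigue or electrode drift from tracking condition. The permutation baseline should lie near 50%, and variation across the twelve participants will indicate roughly how precise the estimate is.

The classifier may well rely mostly on alpha power, which raises the possibility that it detects idling. That would undermine the interpretation if alpha differed chiefly because participants disengaged during the audiobooks, whether through easier material or a practised ability to relax, and would otherwise be similar in the two conditions.

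Neither requirement is likely to be met. Any general ease with the recording procedure applies to both trial types. Trials are brief and unpredictably ordered, and the quizzes give participants a reason to attend while allowing us to check that they did. More fundamentally, watching a moving scene strongly suppresses posterior alpha, whereas attending to speech with only a cross to look at leaves it higher, even when listening is demanding. A modest difference in difficulty could adjust the size of this contrast, but is unlikely to create it. Visual cortex idling while a person listens is part of the physiological difference we intend to detect, so a classifier using alpha alone would still be making a valid distinction.

The straightforward reading therefore holds. We will report the figure as an estimate of single-trial accuracy for distinguishing auditory from visual processing with these tasks and spectral features, with no reason to discount it for dependence on alpha.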